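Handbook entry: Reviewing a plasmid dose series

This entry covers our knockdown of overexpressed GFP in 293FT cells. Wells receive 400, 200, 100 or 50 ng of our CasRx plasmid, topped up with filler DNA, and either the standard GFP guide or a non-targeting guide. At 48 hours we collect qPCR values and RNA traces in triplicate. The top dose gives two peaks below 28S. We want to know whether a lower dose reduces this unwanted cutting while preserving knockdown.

A hasty report would credit the lowest dose for its tidy trace without checking that it still silences GFP. Read the two measurements together.

1. Confirm which enzyme each well received. Fragments mislead when different Cas13d orthologs are compared, because one may spare rRNA while damaging many mRNAs. Such comparisons need an untargeted fluorescent reporter. Every well here contains CasRx, so substrate preference is constant and the usual reading applies.
2. Run equal RNA amounts, because underloading can hide small peaks.
3. Divide the combined area of both fragments by the 28S area. Use this ratio because the integrity number can stay normal despite cleavage.
4. Compare each dose with its non-targeting wells, which separates guide-dependent cutting from handling damage.
5. Plot the ratio and GFP knockdown against dose, showing all replicates so that scatter is not mistaken for improvement.
6. Adopt the lowest dose that gives the knockdown you need. Record any decrease as reduced 28S cleavage, since that is what the traces measure.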